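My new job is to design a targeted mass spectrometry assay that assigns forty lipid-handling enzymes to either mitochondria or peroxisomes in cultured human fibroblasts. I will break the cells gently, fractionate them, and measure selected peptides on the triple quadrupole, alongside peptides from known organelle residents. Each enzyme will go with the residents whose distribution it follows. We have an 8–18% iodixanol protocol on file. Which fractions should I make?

Only one pair matters to me, so overall resolution is the wrong basis for choosing. In gently lysed osteosarcoma cells, that gradient resolves more overall and does distinguish my pair, but finely stepped differential centrifugation separates the two better. Precise peptide measurements won't move close profiles further apart.

I can't assume fibroblasts behave alike, and labs get different results: mouse liver peroxisomes separate well from mitochondria by pelleting followed by denser iodixanol. So I need a pilot.

I'll use a ball-bearing homogeniser with isotonic, detergent-free sucrose, clear intact cells at 200 × g, take nine pellets at rising force up to 120,000 × g, and save the supernatant. I'll blot everything for both organelles, plus endoplasmic reticulum, lysosomes and endosomes. Those belong in my peptide panel too, especially as endosomal proteins can pellet like peroxisomal ones.

If my two organelles separate reproducibly from each other and from those three, I'll build the assay on pellets. Otherwise I'll try pelleting followed by 20–27.5% iodixanol steps.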